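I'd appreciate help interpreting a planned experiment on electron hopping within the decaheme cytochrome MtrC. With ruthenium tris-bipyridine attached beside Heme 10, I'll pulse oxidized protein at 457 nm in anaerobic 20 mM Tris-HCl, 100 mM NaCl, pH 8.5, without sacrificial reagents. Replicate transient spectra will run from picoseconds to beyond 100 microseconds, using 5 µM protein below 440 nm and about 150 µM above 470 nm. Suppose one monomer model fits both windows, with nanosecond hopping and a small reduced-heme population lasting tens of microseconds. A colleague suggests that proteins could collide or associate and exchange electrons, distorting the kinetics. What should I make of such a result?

I first put a clock on the collisions. At 150 µM, even a generous exchange constant of 10^8 per molar per second gives roughly 70 µs per event, and at 5 µM it gives about 2 ms. Collisions therefore cannot explain nanosecond hopping. They could touch the tail in the concentrated sample, but productive exchange between large, like-charged proteins is probably much slower than that.

Preformed complexes would escape this timing argument. However, their abundance should change substantially over a thirtyfold dilution, unless they were tight enough to survive it, and I have no reason to expect that of soluble MtrC in 100 mM salt. One model fitting both windows is good evidence against either route, provided that both report the reduced-heme decay with shared rates.

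I also ask whether the buffer is really inert. Tris is largely unprotonated at pH 8.5 and could reduce Ru(III), stranding an electron on the hemes. But this primary amine is a poor donor, and stranded electrons would leave a persistent, accumulating signal under anaerobic conditions. Decay within tens of microseconds and recovery between pulses would argue against that.

I would accept the result as electron transfer within single MtrC molecules, with nanosecond hopping and a small fraction of electrons moving farther along the chain before returning to recombine. The particular hemes holding that fraction remain an assignment from the model. Repeating one wavelength at an intermediate concentration would answer your colleague directly, but I expect the lifetime to stay the same.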